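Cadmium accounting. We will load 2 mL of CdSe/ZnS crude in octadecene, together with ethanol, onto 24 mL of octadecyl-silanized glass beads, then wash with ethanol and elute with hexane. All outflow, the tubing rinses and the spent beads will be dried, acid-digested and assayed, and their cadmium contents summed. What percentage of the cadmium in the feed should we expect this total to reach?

Review. The plan sends a precipitate through a bed of smooth spheres. Solids that neither stick nor lodge in such a bed travel on with the liquid. These beads hold dots by way of a coating of oil, which ethanol partly dissolves, and the agglomerates do not cling unaided. Some dots may therefore leave during loading, which would lower a yield based on the hexane fraction.

The quantity requested, though, is the sum over every destination. A dot that escapes early is digested with the outflow, and one that never leaves is digested with the beads. Poor capture moves cadmium between entries without changing their total. Expect close to 100%, within the error of digestion and assay, and run the accounting as written.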